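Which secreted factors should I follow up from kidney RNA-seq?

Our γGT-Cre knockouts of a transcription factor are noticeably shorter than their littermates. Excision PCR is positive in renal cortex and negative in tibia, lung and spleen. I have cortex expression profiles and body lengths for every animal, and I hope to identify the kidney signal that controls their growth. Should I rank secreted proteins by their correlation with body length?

Test the spine for excision in several mutants before ranking anything. γGT-Cre can recombine there while long bone stays negative, so malformed vertebrae could be shortening your mice. Any transcript altered by genotype could then correlate with length without controlling it. Radiograph both genotypes for wedging and fusion, and count curled tails. If the spine is positive, rank against the length of the excision-negative tibia instead, accounting for genotype and sex. Renal and local effects can coexist. Evidence for this problem comes from just one gene, so your cross needs its own check.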